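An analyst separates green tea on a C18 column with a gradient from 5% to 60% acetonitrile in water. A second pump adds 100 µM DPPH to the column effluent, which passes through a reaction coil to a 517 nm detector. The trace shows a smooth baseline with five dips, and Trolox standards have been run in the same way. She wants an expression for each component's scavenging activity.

Rejecting these data because the DPPH seems too dilute would waste a valid run. Millimolar concentrations are needed when DPPH is injected through a column under a water-rich gradient, because that separation consumes radical. Here the reagent joins the effluent and never crosses the column, so the ordinary calculation applies.

Let c be the radical concentration reaching the detector when no antioxidant is eluting. With absorptivity ε and path length b, the baseline absorbance is εbc.

An eluting antioxidant removes a concentration x, leaving an absorbance of approximately εb(c − x). The depth of the dip is therefore εbx.

At constant total flow F, integrating over time gives a dip area S = εbn/F, where n is the amount of radical consumed. Area is thus proportional to scavenging within the coil.

Fit the standards to S = mq + a, where q is the amount of Trolox injected. Each component's Trolox equivalent is then (S − a)/m. Keep the 100 µM reagent, integrate against the local baseline, and dilute the tea if a dip exceeds the standards' linear range.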